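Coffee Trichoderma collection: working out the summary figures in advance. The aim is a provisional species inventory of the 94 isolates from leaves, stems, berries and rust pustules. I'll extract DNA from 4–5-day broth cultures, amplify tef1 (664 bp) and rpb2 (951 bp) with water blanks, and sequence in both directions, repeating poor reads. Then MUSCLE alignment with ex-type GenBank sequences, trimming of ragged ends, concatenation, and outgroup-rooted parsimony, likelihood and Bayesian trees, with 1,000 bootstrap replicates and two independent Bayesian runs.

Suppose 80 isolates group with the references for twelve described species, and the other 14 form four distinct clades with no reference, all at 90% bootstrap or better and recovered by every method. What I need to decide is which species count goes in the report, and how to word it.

Let's put our isolates on one side and the references on the other, and ask what differs besides species. Ours have both loci, read in both directions. GenBank entries may lack rpb2 or cover a different stretch of tef1, so a described species could be poorly placed or left out, making our isolates look new. That error wouldn't cancel across tree methods, because they all use the same alignment. However, these are the standard Trichoderma markers, with good reference coverage, and a missing reference would usually change a clade's name while leaving the count alone. We can check overlap and search each unmatched clade against current GenBank records.

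Now, could we be splitting one species in two? Concatenation can give high support on the strength of one gene, and populations within a species can form clades too. To lower our count, an unmatched clade would have to merge with another of our sixteen groups. That is possible among close relatives, as in the harzianum complex, but distinct, well-supported clades at these discriminating loci are reasonable provisional species. Separate gene trees and distances to the nearest ex-types would expose a borderline case without further sequencing. Neither concern gives us grounds to drop four lineages from a provisional inventory.

So we report sixteen provisional species, keeping the two categories visible: "Combined tef1 and rpb2 analysis resolved the 94 isolates into 16 species-level lineages. Eighty isolates were assigned to 12 described species. The remaining 14 formed four distinct clades that included no reference sequence and are treated as putative undescribed species, Trichoderma sp. 1 to 4, pending formal taxonomic assessment. All lineages were recovered by parsimony, likelihood and Bayesian analyses, with bootstrap support of at least 90%." We present that as the count recovered in this collection, since coffee may well host more.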